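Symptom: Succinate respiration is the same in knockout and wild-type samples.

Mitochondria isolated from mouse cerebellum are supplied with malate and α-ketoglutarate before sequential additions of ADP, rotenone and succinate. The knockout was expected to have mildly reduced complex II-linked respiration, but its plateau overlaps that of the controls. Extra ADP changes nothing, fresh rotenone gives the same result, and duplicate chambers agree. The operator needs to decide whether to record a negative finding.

**Possible cause:** Both samples may be inhibited by oxaloacetate. Rotenone restricts its production from malate, but α-ketoglutarate still promotes its formation through aspartate aminotransferase. Rates can drop to around three fifths of those with glutamate, or lower, obscuring a mild defect.

**Remedy:** Exchange α-ketoglutarate for glutamate, which consumes oxaloacetate. Load 10 mM glutamate with 2 mM malate. Follow with 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone, then 10 mM succinate. Establish by titration that these amounts are adequate, and compare the new plateaus.

**Verification:** The mechanism is inferred and the effect may vary between protocols. Test both starting mixtures on each isolate and calculate 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). Avoid a common correction factor, because this fraction may depend on genotype. Cross-check with glutamate present and succinate added ahead of rotenone.

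**Reporting:** Record a negative finding only if the glutamate runs also overlap. If repetition is impossible, list the substrates and rotenone alongside the rates and warn that inhibition could have hidden a difference.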